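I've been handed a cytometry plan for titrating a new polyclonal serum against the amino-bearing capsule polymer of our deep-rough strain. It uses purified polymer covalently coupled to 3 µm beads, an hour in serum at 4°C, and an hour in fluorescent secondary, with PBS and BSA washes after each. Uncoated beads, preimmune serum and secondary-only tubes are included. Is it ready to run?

An untreated surface antigen will go through repeated washes, which makes me pause. Sparing a target from chemistry can be needless, because binding sites often survive, and costly if that chemistry would have held it in place. On deep-rough cells, this polymer stains weakly live and strongly after dilute formalin, probably because cross-linking stops loose capsule from escaping.

That loss requires an antigen that can wash off, though. Mine is covalently bound to the beads, so PBS won't remove it and make the serum look weak. Formalin would have nothing to rescue.

I'll run the plan as written, unfixed. I'll cover dilutions from 1:500 to 1:10,000, subtract the secondary-only mean, and record which dilution best separates coated from uncoated beads.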